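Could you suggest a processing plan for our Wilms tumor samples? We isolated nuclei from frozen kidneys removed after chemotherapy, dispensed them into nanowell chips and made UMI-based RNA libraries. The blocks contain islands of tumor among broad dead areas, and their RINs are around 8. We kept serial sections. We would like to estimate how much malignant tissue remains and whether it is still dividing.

Set your mitochondrial ceiling near 50% of UMIs. Regions dying before surgery can produce mitochondria-rich nuclear profiles, so the standard 5% rule could erase much of the residual cancer. Cluster the retained nuclei, then subcluster any high-mitochondrial group and assess lineage, proliferation and inferred copy number. Your RINs argue against degradation, but stain the serial sections for cleaved caspase-3 to check for death independently of isolation. Keep supported populations and discard featureless, low-complexity ones. Because 50% is not an optimized value, report your estimates both with and without that group.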